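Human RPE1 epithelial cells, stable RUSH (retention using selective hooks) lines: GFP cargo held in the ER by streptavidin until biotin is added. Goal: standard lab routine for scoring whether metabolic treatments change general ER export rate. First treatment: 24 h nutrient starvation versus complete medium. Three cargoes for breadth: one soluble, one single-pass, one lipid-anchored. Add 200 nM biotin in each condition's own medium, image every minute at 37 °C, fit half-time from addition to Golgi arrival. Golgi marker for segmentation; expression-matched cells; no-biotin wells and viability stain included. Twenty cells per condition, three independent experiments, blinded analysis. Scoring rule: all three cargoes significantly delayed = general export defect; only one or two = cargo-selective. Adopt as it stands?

The measured half-time spans biotin entry, release from streptavidin, ER export and transport to the Golgi. It reports export only if the earlier steps are fast or equal between conditions.

Several risks are already covered. Expression matching limits differences in cargo load, no-biotin wells reveal leakage, the viability stain identifies dying cells, and the Golgi marker allows segmentation even if starvation reshapes the organelle. One-minute frames should resolve transport lasting tens of minutes, and three experiments permit a comparison provided the experiment is the statistical unit.

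That leaves release. A concentration of 200 nM looks ample given streptavidin's affinity, but it is 200 times below the customary 40 µM, and affinity does not determine how quickly biotin reaches the ER. Streptavidin captures incoming biotin almost irreversibly, so the hook pool must be filled before cargo stops rebinding. If hook sites amount to even 1 µM averaged over the cell, each cell must import all the biotin in five times its own volume of medium. Uptake could therefore take a substantial part of the measured time.

Nor can uptake be assumed equal between conditions. At this concentration, entry is expected to depend largely on the sodium-dependent multivitamin transporter, which also carries pantothenate. A day of starvation may alter transporter abundance or the sodium gradient, and adding biotin in each condition's own medium may change competition from pantothenate. The half-time could shift in either direction with export entirely unchanged.

The three cargoes offer no protection, because all share this release step. Slower uptake could delay all three, which is exactly the pattern scored as a general export defect, while faster uptake could conceal a real defect. No-biotin wells cannot detect either effect. The size of the bias is unmeasured, but it could recur with any metabolic treatment tested.

The routine should therefore not be adopted as it stands. Raise biotin to 40 µM, and for each new treatment confirm with the fastest cargo that a severalfold higher dose no longer shortens the half-time in either treated or control cells. Apply the scoring rule only at a dose on that plateau.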